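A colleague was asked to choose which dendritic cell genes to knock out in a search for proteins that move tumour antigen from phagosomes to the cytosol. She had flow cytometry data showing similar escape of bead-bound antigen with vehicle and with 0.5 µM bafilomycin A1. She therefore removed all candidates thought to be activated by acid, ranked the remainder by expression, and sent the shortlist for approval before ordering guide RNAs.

Matching escape values can arise because the machinery ignores pH, or because treated phagosomes still acidify enough to switch it on. Her data cannot separate these possibilities. They argue at most against a need for strong acidification, so the filter may have discarded the very protein she wants.

She should restore those candidates until two checks are done. The first is to follow matched pHrodo beads through the chase in live cells, excluding external beads and including untreated controls. Dividing the rise from baseline under drug by the rise under vehicle estimates the remaining response, although it does not give a pH. The second is to measure escape with vehicle, bafilomycin and ammonium chloride side by side. The base should stay present at the lowest dose that flattens the signal, and must leave the reporter working.

If escape survives verified neutralisation, and a cargo titration shows that a meaningful loss would be visible, she can demote acid-activated candidates. If the base blocks it, they stay, although effects on swelling and trafficking prevent firm proof. Evidence that the drugs disagree is limited and inconsistent, so her own cells should decide the order.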